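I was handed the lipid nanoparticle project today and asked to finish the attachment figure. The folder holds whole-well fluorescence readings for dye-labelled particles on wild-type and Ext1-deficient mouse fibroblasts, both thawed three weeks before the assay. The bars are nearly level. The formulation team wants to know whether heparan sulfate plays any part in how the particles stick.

Each reading sums thousands of cells, whatever their individual phenotypes. If a fraction f of the deficient cells makes heparan sulfate (HS) and binds normally, the gap between my bars shrinks to (1 − f) of its real size. Three weeks could be enough for such cells to take over. I don't know how likely that is in fibroblasts, so I have to look.

First I need flow histograms of both lines stained with 10E4, alongside a fresh binding run. I'll allow an hour's recovery after trypsin and include viability and secondary-only controls.

If positives appear, I'll seed 0.5–1 cell per well, verify single colonies and screen about twenty. I'll freeze a negative clone and a positive sibling, restaining at each use. Then I'll measure particle binding on ice by flow and take the difference between their medians, each corrected for its unstained value. Heparin competition, compared with hyaluronan, will be my cross-check.

I can write "HS-independent" only if uniformly negative cells match positive ones above background. For now, my caption says "inconclusive".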